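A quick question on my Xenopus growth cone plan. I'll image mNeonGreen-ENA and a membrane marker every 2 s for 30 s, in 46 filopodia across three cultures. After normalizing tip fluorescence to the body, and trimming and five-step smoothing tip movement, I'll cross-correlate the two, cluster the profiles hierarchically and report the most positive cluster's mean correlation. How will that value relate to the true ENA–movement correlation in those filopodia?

Thirty seconds gives you about 16 frames, and five-step smoothing leaves only around three or four independent stretches of movement per trace. Fluorescence probably drifts slowly too, so chance correlations of roughly ±0.5 will be common, especially across several lags.

Could clustering turn that noise into a responsive subpopulation? Yes, because among 46 filopodia, several will have similar positive profiles by luck. You would group them for that reason, pick the best group and measure it using the same data. Averaging won't cancel errors selected to point the same way, and having three cultures doesn't help with that.

I'd report the mean across all 46 at a prespecified lag, and rerun the whole pipeline many times with fluorescence and movement paired from different filopodia to see what chance produces. Longer movies would let you assign clusters on one half and measure them on the other.

As planned, the value will overestimate the true correlation in those filopodia, probably substantially, and could look convincing even if that correlation is zero.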